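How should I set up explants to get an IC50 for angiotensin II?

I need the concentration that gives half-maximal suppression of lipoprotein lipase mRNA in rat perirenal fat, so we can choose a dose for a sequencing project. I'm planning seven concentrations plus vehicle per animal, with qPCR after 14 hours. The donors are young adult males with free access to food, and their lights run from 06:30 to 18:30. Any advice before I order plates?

Most people dissect fed rats early in the morning, but that risks a flat curve with no IC50 to fit. Suppression appears to need phospholipase C β4, which is scarce at lights-on despite the night's feeding. Start at 12:30, six hours into your light period, and keep food available until euthanasia. Don't assume 09:00 is late enough, as that is untested. The timing is provisional, so try vehicle and 1 µM hormone on fat from 06:30 and 12:30 first. Once you have confirmed suppression, run the whole series at the responsive hour.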